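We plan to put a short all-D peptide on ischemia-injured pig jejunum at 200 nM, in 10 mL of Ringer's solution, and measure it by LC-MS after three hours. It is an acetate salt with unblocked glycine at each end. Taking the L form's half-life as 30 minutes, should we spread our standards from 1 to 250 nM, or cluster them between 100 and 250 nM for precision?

The narrow range assumes that a change meant to stop a process stops it completely. Often it only slows it, and the remainder adds up. Preservative doses of azide, for instance, are used to halt metabolism, yet can leave Salmonella biofilms active enough to disperse.

Your brake is D-substitution, and it misses the terminal glycines, which have no D form. Brush-border peptidases can remove them despite their D neighbours, so your samples could all fall below the clustered standards.

Take the wide range. Such a peptide may last only about twice as long as its L form, and a 60-minute half-life leaves 25 nM at three hours. Halving and doubling that half-life gives about 3 to 70 nM, so check sensitivity after quench dilution. Because results differ among labs, run a pilot with several samples in the first two hours. Monitor products trimmed at either end and at both, since the main loss may move from the L form's C-terminal glycine to the D form's N-terminal one.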